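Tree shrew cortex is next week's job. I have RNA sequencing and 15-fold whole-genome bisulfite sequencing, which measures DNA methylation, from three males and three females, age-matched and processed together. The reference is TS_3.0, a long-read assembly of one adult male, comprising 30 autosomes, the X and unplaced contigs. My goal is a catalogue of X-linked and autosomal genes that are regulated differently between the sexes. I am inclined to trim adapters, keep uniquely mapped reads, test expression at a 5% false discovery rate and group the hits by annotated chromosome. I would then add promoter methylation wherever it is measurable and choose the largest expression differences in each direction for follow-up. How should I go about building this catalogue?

With three animals per sex, we will miss many modest differences, but that makes the catalogue incomplete without invalidating it. Age matching and joint processing remove the obvious confounders. X inactivation also deserves thought, because female methylation averages an active and an inactive copy. Intermediate promoter values are therefore real biology, and 15-fold coverage, about half that on the male X, is workable when we pool sites across a promoter.

The male samples, however, are also transcribing a Y chromosome, and our reference lists none, despite coming from a male. Some Y sequence may lie in unplaced contigs, and the rest may be absent. Several mammalian Y genes retain close X partners, as with DDX3Y and DDX3X. When a read's true source is missing, the aligner can place it on the partner and call it unique, because nothing competes for it. If an X gene yields 100 reads in each sex and males contribute another 60 from the Y, we see a false 1.6-fold male bias. The same addition could conceal a real female bias caused by escape from inactivation.

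Methylation would not provide an independent check, since bisulfite conversion erases some of the differences between X and Y copies. Meanwhile, Y genes on unplaced contigs, or misassembled into chromosomes, would look entirely male-specific. These errors would recur in every male, so they could pass the false discovery threshold and crowd the top of our follow-up list. Some misassignment is likely, although we cannot yet say how many genes it affects.

We should keep the pipeline, with two precautions before ranking. First, we should identify Y sequence through male-only DNA coverage and assembly of male-specific transcripts, add what is missing, and remap both datasets, masking the Y for females. Second, we should verify X genes with Y partners, and all leading male-biased hits, using reads that distinguish the copies. Genes that prove Y-derived or remain ambiguous then stay outside the X-linked and autosomal catalogue.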